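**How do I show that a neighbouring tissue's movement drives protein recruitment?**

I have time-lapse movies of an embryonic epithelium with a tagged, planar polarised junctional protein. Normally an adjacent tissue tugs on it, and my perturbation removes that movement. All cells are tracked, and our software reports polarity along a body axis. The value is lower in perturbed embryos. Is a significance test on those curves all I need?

**Accepted answer**

No, because that value combines how polarised cells are with where they point. A tug can steer enriched junctions onto your axis with no new protein arriving. A cell that is 30° off axis scores only half as much as an identical aligned cell.

Synchronise the movies, then regress each cell's mean junction intensities on junction angle, frame by frame: I = m + a·cos2θ + b·sin2θ. Set θ = 0 along the direction in which you expect enriched junctions to lie.

The essential move is to compute the strength, A = √(a² + b²), for individual cells. Averaging the coefficients first would bring alignment back in. Run your statistics on A and its rate of change, counting each embryo once. Noise biases A upwards, so obtain a baseline by shuffling intensities within cells.

Then examine direction, |½·atan2(b, a)|, as its own result. Matching strengths with different directions favour rotation, although your confidence intervals may still allow modest recruitment. Reports from different groups conflict, so let this comparison decide for your tissue.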